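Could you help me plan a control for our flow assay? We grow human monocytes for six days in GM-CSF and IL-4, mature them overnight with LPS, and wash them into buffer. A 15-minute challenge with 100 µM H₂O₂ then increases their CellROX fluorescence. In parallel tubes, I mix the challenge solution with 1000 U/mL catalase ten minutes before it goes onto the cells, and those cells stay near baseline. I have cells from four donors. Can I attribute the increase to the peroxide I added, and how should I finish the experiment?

Yes, that is the natural reading, and ordinary controls will support it.

Catalase becomes harder to interpret when monocytes spend days differentiating in it. They have time to adapt, and their intracellular oxidant signal can rise even as peroxide in the medium falls. Your cells differentiate without catalase and meet it for only 15 minutes, after it has already acted on the challenge solution. That prolonged adaptation cannot have occurred, so proceed with a standard scavenger control.

1. Divide each donor's cells among buffer alone, catalase alone, peroxide alone and peroxide pretreated with catalase. Keep cell density, volume and temperature equal, and use buffer without pyruvate, which consumes peroxide.
2. Add a tube that receives peroxide pretreated with heat-inactivated catalase. It should behave like peroxide alone if protection requires enzyme activity.
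3. Check the challenge solutions with Amplex UltraRed and peroxidase, diluting them into the range of a fresh standard curve. Active catalase should leave very little H₂O₂.
4. Stain every tube on the same schedule, include a viability dye, and keep an unstained sample for each condition. Acquire live single cells at fixed instrument settings.
5. Subtract each condition's unstained median from its CellROX median. Divide the result by the corresponding value for that donor's buffer control.
6. Compare peroxide alone with pretreated peroxide within each donor. Plot all four pairs, and count donors as your replicates.

If active catalase prevents the increase and inactive catalase does not, report that the acute response depends on the added H₂O₂. Call the readout an intracellular oxidant signal, because CellROX does not identify which species oxidized it inside the cell.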